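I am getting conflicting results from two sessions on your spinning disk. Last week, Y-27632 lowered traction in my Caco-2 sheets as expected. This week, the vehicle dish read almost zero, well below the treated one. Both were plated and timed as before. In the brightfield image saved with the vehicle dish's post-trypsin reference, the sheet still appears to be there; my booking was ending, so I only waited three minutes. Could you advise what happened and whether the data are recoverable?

The vehicle sheet almost certainly had not detached. Your reference therefore captured a gel still under load, and comparing two similarly deformed images gives almost zero traction. Three minutes is rarely enough for confluent Caco-2.

If you still have the dish, hydrated and unfixed, remove the cells, find the same fields by their bead patterns and retake the reference. Otherwise, absolute traction is not reliably recoverable, although any time series still gives changes from its first frame. Check the treated dish's reference too, and repeat the pair if needed.

Next time, reserve 20 minutes for a calcium-free PBS rinse and warm trypsin-EDTA, or add SDS to about 0.5% for faster clearing. Before leaving, confirm that the sheet has gone and the beads have stopped moving.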